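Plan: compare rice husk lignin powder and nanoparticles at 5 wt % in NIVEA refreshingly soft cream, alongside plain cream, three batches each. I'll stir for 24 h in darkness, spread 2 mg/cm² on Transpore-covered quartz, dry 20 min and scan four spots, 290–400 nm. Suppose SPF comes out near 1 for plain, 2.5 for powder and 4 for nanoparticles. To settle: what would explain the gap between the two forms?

The gap is most likely explained by the nanoparticles' smaller size and more even dispersion. Lignin absorbs UV through its aromatic and conjugated groups. In coarse grains, much of that material is shaded inside the particle, while light passes through lignin-poor areas between grains. The same 5 wt % as nanoparticles covers the film more uniformly and intercepts more light, with a possible contribution from scattering.

The cream's own absorption or scattering cannot account for the difference, since it reads near SPF 1 and both formulations contain the same amount. Sunburn-weighted transmission therefore drops from about 40% with powder to 25% with nanoparticles, making the nanoparticle cream about 1.6 times as protective in vitro.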